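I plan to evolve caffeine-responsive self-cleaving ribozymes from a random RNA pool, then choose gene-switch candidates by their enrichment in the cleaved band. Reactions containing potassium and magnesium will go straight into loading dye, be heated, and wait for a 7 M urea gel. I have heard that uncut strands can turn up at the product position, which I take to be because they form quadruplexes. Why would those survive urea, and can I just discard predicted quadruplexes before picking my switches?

Your salty samples cool before loading. Within minutes, that lets some intact guanine-rich DNAs fold, withstand 7 M urea, run with product and even overrun selections. Salt and particular guanines are required, but a quadruplex is only the favoured interpretation, so predictions make an unreliable filter. Your RNA may or may not behave similarly.

Split a reaction and compare your preparation with one desalted, heated at 90 °C for five minutes and loaded immediately. Product shifting back to full length suggests folding. Select with the desalted preparation, and advance only candidates that yield both fragments.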